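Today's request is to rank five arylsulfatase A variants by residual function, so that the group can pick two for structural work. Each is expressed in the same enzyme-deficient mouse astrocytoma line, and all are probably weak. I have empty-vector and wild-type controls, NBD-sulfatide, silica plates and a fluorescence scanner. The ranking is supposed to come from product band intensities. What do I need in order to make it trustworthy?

The fluorescent products of NBD-sulfatide are largely exported, so a ranking built on cell pellets would rest on the small share left behind. I need the chase medium, and I need enough substrate inside the cells for weak variants to rise above empty vector.

Albumin is a poor carrier for that. Sulfatide's negative charge probably lets it complex with transfection reagent much as a plasmid would, which should roughly triple or quadruple loading. That gain has narrow support, so I will first check viability and label per milligram of protein against albumin.

Each subconfluent 35 mm dish gets 5 nmol of lipid, taken up in 1.5 µL methanol and combined with 1.5 µL FuGENE HD. Six hours at 37 °C are followed by a wash and an 18-hour chase. I will bind the medium's lipids to conditioned C18, rinse with 4 mM HCl, elute with chloroform/methanol (1:1), and dry. The plates run in chloroform/methanol/acetic acid (190:9:1) with standards. I will rank on released products per milligram of protein, confirming that galactosylceramide is among them.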